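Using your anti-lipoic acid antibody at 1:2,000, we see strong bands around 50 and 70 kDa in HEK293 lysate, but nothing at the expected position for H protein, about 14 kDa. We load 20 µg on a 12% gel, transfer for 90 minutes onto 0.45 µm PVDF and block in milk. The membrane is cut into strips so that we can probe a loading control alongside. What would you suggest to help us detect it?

The likeliest problem is that H protein is passing through the membrane. It is small and very acidic, so 90 minutes onto 0.45 µm PVDF can lose much of it. The bands at about 70 and 50 kDa fit lipoylated DLAT and DLST, which shows that the antibody is working.

Switch to 0.2 µm PVDF and use transfer buffer with 20% methanol and no SDS, starting with about 30 to 45 minutes at 100 V in a cold wet tank. Put a second membrane behind the first and probe both, since signal on the second confirms transfer through the first. Letting the PVDF dry before rewetting it in methanol and blocking also helps retention.

Probe the membrane uncut for this trial. H protein can run nearer 15 to 20 kDa, so it could be on a cut edge or another strip. A 15% or Tricine gel will resolve it better, and stopping before the dye front runs off will keep it on the gel.

The other likely cause is low signal, as lipoylated H protein is usually much fainter than the two large bands. Load 40 to 50 µg, use the antibody at 1:500 to 1:1,000 overnight at 4 °C, and cover the upper bands during a long exposure. If it remains faint, try 3% BSA instead of milk and load 20 to 30 µg of a crude mitochondrial fraction.

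To distinguish these possibilities, include lipoylated recombinant H protein if available, and probe a duplicate lane with anti-GCSH. If the recombinant control is missing, revisit the transfer and detection. If it is clear and GCSH is present in your lysate, the lipoylated form is scarce or poorly recognised, and immunoprecipitating GCSH before blotting for lipoic acid is the best fallback.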